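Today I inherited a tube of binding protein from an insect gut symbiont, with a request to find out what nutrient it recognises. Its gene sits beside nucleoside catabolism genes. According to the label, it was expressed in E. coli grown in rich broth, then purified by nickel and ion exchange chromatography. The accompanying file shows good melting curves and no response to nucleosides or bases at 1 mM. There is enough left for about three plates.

With so little material, I need to ask what the first plate really excluded. This protein folded among the host's nucleosides, and neither column was meant to empty its site. My instinct says that a millimolar addition would stabilise it anyway. I should distrust that equilibrium argument, since these proteins can be wholly unresponsive as purified and shift some 10 °C with the same compound after extensive dialysis.

I will save a little untreated sample and give the rest four buffer changes with vigorous mixing, because escaping ligand keeps rebinding. Plate one will repeat the nucleosides and bases at 1 mM with 20 µM protein. The saved sample will show whether the baseline melting temperature has fallen. That check matters, as the case for retained metabolites rests on few proteins.

If needed, plate two will repeat the panel after 6 M guanidine hydrochloride, two refolding dialyses and filtration, provided the melt is cooperative. Unrelated compounds must wait for plate three. Anything shifting about 2 °C or more justifies a fresh, stripped batch for calorimetry.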